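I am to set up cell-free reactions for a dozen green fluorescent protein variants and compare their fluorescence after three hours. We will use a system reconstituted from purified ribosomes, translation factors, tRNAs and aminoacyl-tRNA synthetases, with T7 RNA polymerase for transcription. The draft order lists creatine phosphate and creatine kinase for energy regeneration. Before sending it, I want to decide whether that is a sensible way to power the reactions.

When would I choose something else? With homemade Pichia lysate, I would skip desalting and use fructose-1,6-bisphosphate, because in that crude extract it gives about double the green fluorescent protein that creatine phosphate does. Ordering the usual kinase system out of habit could cost me half my yield there.

But fructose-1,6-bisphosphate supplies ATP through glycolysis, and that takes a series of enzymes. A crude lysate brings them along from the cells. My mixture is assembled from purified components and has no glycolytic pathway, so it cannot make ATP from the sugar phosphate. Adding NAD would not help, because a cofactor cannot stand in for missing enzymes.

Creatine kinase transfers phosphate directly from creatine phosphate to ADP, and I will be supplying both the enzyme and its substrate. That suits this system, and there is no reason to spend wells comparing the two fuels.

I will send the order unchanged and run all twelve variants with creatine phosphate and creatine kinase, alongside the usual no-template control.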